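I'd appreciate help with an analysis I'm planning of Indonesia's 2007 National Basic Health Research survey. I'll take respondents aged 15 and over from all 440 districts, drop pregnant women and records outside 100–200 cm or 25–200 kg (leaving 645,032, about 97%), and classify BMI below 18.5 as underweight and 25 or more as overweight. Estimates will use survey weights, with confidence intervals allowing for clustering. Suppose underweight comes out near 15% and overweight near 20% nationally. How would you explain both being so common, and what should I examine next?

National prevalences pool people living in very different circumstances, so both tails of the BMI distribution can be large at once. With weighting, allowance for clustering and only about 3% excluded, your figures would show a real double burden of malnutrition. This fits Indonesia's nutrition transition, in which poverty, infection and inadequate diets persist while urbanisation brings energy-dense food and less physical activity.

Next, break both outcomes down by age, sex, household expenditure, education and urban residence. Expect more underweight among the youngest, oldest and poorest, and more overweight among middle-aged, wealthier and urban people, especially women. Then map districts and fit a multilevel multinomial model to see whether the burdens coexist locally or occupy different places.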